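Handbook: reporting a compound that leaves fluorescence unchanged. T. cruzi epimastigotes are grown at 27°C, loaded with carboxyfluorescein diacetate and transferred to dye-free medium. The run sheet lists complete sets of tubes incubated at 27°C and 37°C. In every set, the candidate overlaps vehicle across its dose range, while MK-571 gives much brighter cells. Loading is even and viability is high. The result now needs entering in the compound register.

Overlapping histograms arise when treated and control cells lose similar amounts of dye. Testing only at growth temperature can conceal inhibition, but this run already includes 37°C, so read it normally.

1. Accept the run, because MK-571 shows that blocked export was detectable in healthy, evenly loaded cells.
2. Divide the candidate's median fluorescence by its matched vehicle's, because a ratio near one indicates no extra retention.
3. Enter "no inhibition detected" with the doses and temperatures, because the conclusion covers those conditions. No further temperature testing is needed.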